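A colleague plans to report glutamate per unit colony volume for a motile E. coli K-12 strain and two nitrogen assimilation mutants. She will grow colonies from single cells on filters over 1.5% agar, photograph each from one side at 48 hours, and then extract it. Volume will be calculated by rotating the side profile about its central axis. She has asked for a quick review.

Rotating one profile assumes a symmetric colony, and hard agar cannot be trusted to deliver one. In at least one motile K-12 background, filter colonies are asymmetric, whereas deleting the flagellin gene fliC makes them reproducibly symmetric. Any volume error would pass straight into her glutamate values.

She should view about 20 parental colonies from above at 24 and 48 hours, proceeding unchanged only if they are round and consistent. Failing that, she should test a matched ΔfliC strain and, if it is rounder and less variable, put the control and both mutants in that background.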